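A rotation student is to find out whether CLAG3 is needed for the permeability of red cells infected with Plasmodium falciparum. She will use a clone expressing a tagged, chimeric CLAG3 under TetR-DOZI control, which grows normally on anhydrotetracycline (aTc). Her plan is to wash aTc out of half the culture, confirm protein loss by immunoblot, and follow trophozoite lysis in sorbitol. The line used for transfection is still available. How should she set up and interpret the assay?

A line of this kind can have impaired transport while still on aTc. Withdrawal can then remove about 90% of the protein without detectably changing permeability, even though a complete CLAG3 knockout removes about two-thirds of it. The most important addition to the plan is therefore the unmodified parent.

1. Grow four cultures: the clone and the parent, each with and without 2 μM aTc. The parent reveals any defect shared by the clone's two arms, which normal growth cannot rule out. The treated parent tests the drug itself.
2. Match the cultures for stage, because permeability changes as parasites mature.
3. Measure the lysis half-time in 280 mM sorbitol without inhibitor, and take its reciprocal as permeability. Run at least three independent trials. Keep absolute values, since scaling to the +aTc arm makes it look normal by definition.
4. Compare each arm with the parent before comparing the arms. If aTc alters the parent, adjust the dose or correct for it. If the +aTc arm matches the parent within a margin that matters to you, use it as the reference.
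5. If the +aTc arm is low, blot it against the parent with an antibody to the native protein. Try a second clone or a tag-only line before blaming protein amount. Incomplete rescue of translation, poor function of the chimera, lingering blasticidin S effects and a clonal quirk are all possible.
6. Do not count on more aTc. Limited evidence from one clone suggests that 4 μM brings toxicity without restoring transport.
7. If withdrawal changes nothing, consider making a knockout in the same background, since the remaining protein may suffice. Check paralogue transcripts for possible compensation.

If both arms are equally low, record that the clone is impaired and that depletion had no detectable further effect. Leave the cause open, and do not call CLAG3 unnecessary.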